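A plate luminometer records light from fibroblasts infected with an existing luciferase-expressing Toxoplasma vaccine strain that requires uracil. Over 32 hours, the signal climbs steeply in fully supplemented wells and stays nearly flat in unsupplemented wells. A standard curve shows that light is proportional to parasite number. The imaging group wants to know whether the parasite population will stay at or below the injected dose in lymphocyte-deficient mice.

Start with how the signal arises. If each parasite gives light a, and the population doubles at a net rate r(c) at uracil concentration c, the background-corrected signal is

L(c,t) = a × N0 × 2^(r(c)t).

Dividing by the zero-uracil signal cancels brightness and inoculum, so

r(c) − r(0) = log2[L(c,t)/L(0,t)]/t.

The existing wells describe only zero and abundant uracil. A mouse supplies some unknown concentration, and two strains can agree at both extremes while differing thirtyfold in where growth begins. Even one doubling every three or four days gives roughly tenfold expansion in twelve days. That requires no reversion, and such growth can kill an immunodeficient host.

We therefore need the curve between the extremes. Because tissue uracil is unknown, we also need a strain that the host tolerates as a benchmark.

1. Filter fresh tachyzoites of the stock and a tolerated luminescent reference. Wash twice, because carried-over uracil adds to c.
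2. Infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, then rinse.
3. Give duplicate wells zero uracil or twofold steps from 0.25 to 512 µM.
4. Read at 32 hours, in three independent experiments. Confirm small increases by counting parasites in 50 random vacuoles per parallel culture, since nutrition may also alter brightness.
5. Plot the signal ratio against concentration, recording where it first exceeds one and where it plateaus.

If onset lies at low micromolar concentrations or far below the reference, assume slow replication in mice and prefer the more stringent strain.

This derivation supplies no validated safe cutoff. Pilot the actual dose and genotype for at least four weeks, with wild-type controls and humane endpoints. Count free parasites and infected cells through day 12, and calculate net doublings as log2(recovered/inoculated). Reculture with and without uracil to separate reversion from rescue. Measure serum IFN-γ, IL-12 and IL-10 too, because inflammation can kill at low burdens.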